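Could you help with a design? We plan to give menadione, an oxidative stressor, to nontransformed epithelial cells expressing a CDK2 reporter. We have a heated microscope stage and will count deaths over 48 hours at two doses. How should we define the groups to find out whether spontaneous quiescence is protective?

Your subjects can change state while you measure them, and averaging across states can bury an effect. Mice that lapse into inattention, for example, mask how attentive mice respond to errors. Stress turns many of your cycling cells quiescent, and their better survival would make an "initially cycling" group look misleadingly hardy.

Labels assigned before dosing are therefore not enough. Keep measuring CDK2 every 12 minutes, including in daughters, and analyse already quiescent, converting and persistently cycling lineages separately. Also compare survival from a fixed time after most conversions, since early deaths otherwise pile up in the persistent class. Add p21 knockouts, which lack spontaneous quiescence. Protection predicts that they will survive menadione worse than wild type, beyond any difference in vehicle.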